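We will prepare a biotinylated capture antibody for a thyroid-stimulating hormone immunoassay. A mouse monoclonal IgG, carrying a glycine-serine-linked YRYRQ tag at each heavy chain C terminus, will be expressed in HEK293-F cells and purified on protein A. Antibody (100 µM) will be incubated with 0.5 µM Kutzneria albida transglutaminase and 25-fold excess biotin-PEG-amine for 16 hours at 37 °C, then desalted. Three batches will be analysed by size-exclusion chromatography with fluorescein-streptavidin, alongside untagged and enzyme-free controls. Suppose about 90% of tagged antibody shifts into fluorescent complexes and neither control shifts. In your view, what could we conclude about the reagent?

Transglutaminases join a glutamine side chain to a primary amine through a stable amide bond. The Kutzneria albida enzyme is selective for particular sequences, including YRYRQ, and largely ignores the native glutamines of IgG. The flexible linker exposes the tag, and excess biotin-PEG-amine favours labelling over crosslinking to antibody lysines. Each antibody can therefore receive up to two biotins, at the heavy chain C termini, far from the antigen-binding sites. Fluorescein-streptavidin reveals accessible biotin by forming larger, fluorescent complexes that elute earlier.

The controls make the interpretation straightforward. The absence of a shift without enzyme excludes appreciable nonspecific streptavidin binding or noncovalent association of the biotin reagent. The absence of a shift with untagged antibody shows that labelling depends on the tag.

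One might wonder whether free biotin-PEG-amine surviving desalting could distort the figure, given that the reaction contains about 2.5 mM. It would occupy streptavidin and prevent antibody from shifting, so it could only lower the estimate. With 90% already shifted, there is little room for such an effect, and it cannot account for the positive result.

We can conclude that the procedure gives efficient, enzyme-dependent, tag-directed biotinylation, with about 90% of antibody molecules carrying at least one biotin that streptavidin can bind. Agreement across the three batches would show that the preparation is reproducible. Because one biotin is sufficient for a shift, the figure describes the fraction of antibodies labelled, rather than the occupancy of individual tags. One is also sufficient for immobilization, and the unlabelled remainder should wash away from a streptavidin surface.

The position of the label makes retained TSH binding likely, with sensitivity and working range to be established during normal assay development. This is a successfully biotinylated reagent, suitable to take forward as the capture antibody.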